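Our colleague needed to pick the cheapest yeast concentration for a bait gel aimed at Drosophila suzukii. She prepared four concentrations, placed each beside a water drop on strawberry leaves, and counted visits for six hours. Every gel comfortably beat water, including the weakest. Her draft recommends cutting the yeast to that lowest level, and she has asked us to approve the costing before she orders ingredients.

The costing should wait, because a gel containing no yeast might have passed too. Flies can visit and linger on plain agar far more than on water, sometimes rivalling their response to food.

Rerun each concentration directly against an equal-sized drop of agar and water that lasts all six hours, with positions randomised. Add arenas offering agar against water to measure the blank's own pull. For each pairing separately, estimate visit and contact-time ratios with confidence intervals, using arenas as replicates. Only concentrations that beat agar have shown a benefit on these measures, though the others might still stimulate feeding.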